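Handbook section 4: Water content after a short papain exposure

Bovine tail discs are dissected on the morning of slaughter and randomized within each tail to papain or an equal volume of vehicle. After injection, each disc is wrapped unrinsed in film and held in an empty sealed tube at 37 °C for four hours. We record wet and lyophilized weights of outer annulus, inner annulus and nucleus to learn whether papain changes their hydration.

1. Check for contact with liquid. In culture medium, control outer annulus can swell, making treated tissue look dehydrated unless day 0 discs are included. Labs report mixed results, so test this if you begin culturing. These wrapped discs had no bath to draw from.
2. Calculate water (%) = 100 × (wet − dry)/wet by region, because regions naturally differ.
3. Report papain minus vehicle within tails, with confidence intervals adjusted for three comparisons. Both groups received equal fluid, so vehicle is the right reference.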